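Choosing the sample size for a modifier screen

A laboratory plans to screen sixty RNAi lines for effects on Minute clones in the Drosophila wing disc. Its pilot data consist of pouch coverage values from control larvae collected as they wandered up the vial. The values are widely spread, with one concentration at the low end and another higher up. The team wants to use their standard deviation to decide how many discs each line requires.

The pilot should first be repeated with sexed larvae. Minute cells cover substantially less of the pouch in males, so the low cluster is probably male. This gap is absent in neutral clones and persists with autosomal FLP. The evidence comes from one laboratory, so measure its size locally using brothers and sisters from one vial.

With male fraction p and sex-specific means M and F, pooled coverage averages pM + (1 − p)F. Pooling also adds p(1 − p)(F − M)² to the average within-sex variance. It therefore inflates the required sample size and lets female-rich samples masquerade as suppressors.

Choose one sex for the screen and estimate its within-batch standard deviation, s. For 80% power at a two-sided 5% threshold, allow roughly 16s²/d² larvae per group to detect a coverage difference d. Stricter screening thresholds require more. Include same-sex controls in every heat shock.

Finally, test hits for apoptosis in losers within 8 µm of winners. This readout shows no detectable sex difference and helps distinguish altered killing from altered growth.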